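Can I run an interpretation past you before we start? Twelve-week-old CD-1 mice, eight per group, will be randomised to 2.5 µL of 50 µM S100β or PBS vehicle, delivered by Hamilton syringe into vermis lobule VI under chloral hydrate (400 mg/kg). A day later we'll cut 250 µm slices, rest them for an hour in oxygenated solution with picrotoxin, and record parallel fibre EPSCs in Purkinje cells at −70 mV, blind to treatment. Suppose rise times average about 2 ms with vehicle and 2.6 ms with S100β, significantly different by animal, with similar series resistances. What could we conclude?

I start with what sets a rise time recorded at the soma: the synchrony of fibre firing and release, the glutamate transient, receptor kinetics, and filtering by the dendrite and pipette. Similar series resistances make the pipette an unlikely source of a 30% slowing. If the protein preparation did nothing, I would expect both groups near 2 ms, since they share the anaesthetic, needle injury, injected volume and picrotoxin.

Could stimulation differences give the same signal? More distal inputs or larger, poorly clamped currents can shift a Purkinje cell's rise time by several tenths of a millisecond. But they would have to fall consistently in one group, which is unlikely with blind recording and a consistent placement rule. I would log electrode distance and EPSC amplitude. If S100β itself alters the dendrites, that is a real treatment effect, though it need not be a change at the synapse.

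I also wonder whether leftover S100β could bind calcium and alter release during recording. The dose is only 125 pmol, and even the undiluted solution could bind just a fraction of millimolar calcium. After a day in tissue and an hour in the bath, direct buffering should be negligible.

I would conclude that the S100β injection slows the rise of parallel fibre EPSCs recorded in Purkinje cells by about 0.6 ms a day later, an effect that persists through slicing. I could not assign it specifically to glial glutamate uptake, release timing, receptors or dendritic filtering. Decay times, paired-pulse ratios and capacitive transients from the same cells would help narrow down the mechanism.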